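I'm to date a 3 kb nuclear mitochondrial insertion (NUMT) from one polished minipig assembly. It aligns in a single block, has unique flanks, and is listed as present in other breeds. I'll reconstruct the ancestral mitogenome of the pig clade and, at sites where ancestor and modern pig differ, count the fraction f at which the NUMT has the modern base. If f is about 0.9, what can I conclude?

Short alignments make this sort of count noisy, but an unbroken 3 kb is far above the 150 bp minimum.

What bothers me more is that my evidence is agreement between two sequences that went through the same sequencing run, one of them in enormous excess. Agreement can be manufactured that way. The rare sequence probably gets rewritten when reads from the common one are mistaken for its own.

The common one here is modern mitochondrial DNA, so any rewriting would put modern bases at exactly the sites I'm counting. Age is (1 − f) × T, with T the ancestor's age. An f of 0.9 would give a tenth of T, and I might be announcing a late insertion that is really an old one. The listing in other breeds tells me only that the locus exists.

I couldn't conclude youth from that result alone. In pigs, a NUMT in its proper place can be assembled at 98% identity instead of roughly 90%, which makes a distance-based age about five times too young, and my method is biased in the same direction. First I'll pull the actual sequences from independent breed assemblies, using the flanks, and compare their identities to the same mitogenome. If they nearly match, as most loci do, I'll calculate f and report a range. If the minipig is several points higher, I'll rebuild its copy from long reads anchored in the flanks and count the sites on that.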